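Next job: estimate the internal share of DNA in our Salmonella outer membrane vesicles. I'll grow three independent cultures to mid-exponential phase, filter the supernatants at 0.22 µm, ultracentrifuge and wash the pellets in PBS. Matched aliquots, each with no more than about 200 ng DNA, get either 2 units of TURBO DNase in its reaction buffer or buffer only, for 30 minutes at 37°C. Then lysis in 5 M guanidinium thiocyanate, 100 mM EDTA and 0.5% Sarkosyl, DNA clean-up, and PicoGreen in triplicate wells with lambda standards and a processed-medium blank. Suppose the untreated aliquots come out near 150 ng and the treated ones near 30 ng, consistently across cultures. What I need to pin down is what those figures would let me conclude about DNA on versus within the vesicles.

PicoGreen responds to double-stranded DNA recovered after lysis, so I'm really measuring what survives DNase. Clean-up should remove interfering lipid and protein, the blank covers the medium, and guanidinium with EDTA stops the enzyme before it can attack released DNA.

If the vesicles contained nothing, could I still see 30 ng? A fifth of the external DNA would have to escape digestion. Two units can digest micrograms under these conditions, and I have at most 200 ng, so enzyme shortage is implausible. Membrane binding might shield short stretches, but these give weaker recovery and signal. I'd expect a reading much nearer the blank.

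I also wonder about Salmonella prophage particles, which would pass the filter, pellet and protect their DNA. Supplying 30 ng takes roughly 600 million phage genomes per aliquot. That seems unlikely from uninduced, mid-exponential cultures unless this strain sheds phage heavily.

I'd conclude that about 80% of the recovered DNA (120 ng) is accessible, either on the vesicles or co-pelleted with them, and about 20% (30 ng) is protected and most likely inside. I'd report that as the DNase-protected share of the washed preparation. Losing the remaining signal with detergent plus DNase would strengthen the case for membrane enclosure.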